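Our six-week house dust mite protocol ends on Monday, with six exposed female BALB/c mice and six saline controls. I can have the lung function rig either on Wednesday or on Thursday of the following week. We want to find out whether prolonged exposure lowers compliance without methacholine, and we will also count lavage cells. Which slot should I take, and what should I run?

The size of the compliance deficit in these mice depends on the maneuver used to measure it. It is around 3% with oscillometry, 6% with a partial pressure–volume loop, and 35% with a full-range loop from degassed lungs. With six per group, only the last is likely to detect it, so declare that your primary outcome.

Take Wednesday. Waiting ten days would cost about half the effect and require about twice the mice you have.

Beforehand, leak-test the rig and review its degassing times and slope window, as the values below are conventions. Start each mouse with any oscillometry or partial loops you want, because there is no recovery from degassing.

Next, confirm deep anesthesia and switch to pure oxygen for about five minutes. Block the tracheal line for about five minutes while the oxygen is taken up. Give this step particular care. The partial loop also reaches 40 cmH₂O, so starting every lung empty is probably what makes the difference.

Raise pressure on a slow ramp to 40 cmH₂O, where the volume delivered equals total lung capacity (TLC). Lower it to −10 cmH₂O, where the air retained equals residual volume (RV). Compute vital capacity as TLC − RV. On the descending curve, fit C = ΔV/ΔP across the same linear stretch in all twelve mice, approximately 3–7 cmH₂O, and express the volume at 10 cmH₂O as a percentage of TLC.

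Review each run for leakage or unfinished degassing, then plot C against lavage eosinophils. You should see a downward trend, with exposed TLC near three quarters of control. Those benchmarks come from just one laboratory, so yours may differ somewhat.

Label every result by maneuver, and do not call the lungs normal if the smaller maneuvers show nothing. Even after six weeks, reduced C could be due to fluid filling airspaces. Remodeling and hyperresponsiveness need their own tests.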